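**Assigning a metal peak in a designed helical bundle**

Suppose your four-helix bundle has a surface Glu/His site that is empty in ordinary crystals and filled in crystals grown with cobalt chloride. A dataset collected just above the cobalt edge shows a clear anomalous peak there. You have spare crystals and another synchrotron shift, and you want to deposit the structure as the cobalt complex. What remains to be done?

**Problem.** A peak at the cobalt edge does not exclude a mixture. A site that fills only when one metal salt is added may also hold zinc that nobody added, so check the bundle before naming its metal. One map above the zinc edge will not settle this, because cobalt scatters there too.

**Test.** Record an X-ray fluorescence spectrum at about 12 keV. If it shows only cobalt, confirm cobalt at its edge as usual. If zinc appears, locate the edges by fluorescence scans and collect on one crystal at about 9.60 and 9.70 keV for zinc, and 7.66 and 7.76 keV for cobalt. Bracket any other detected metal too. Calculate anomalous difference maps with the same phases and resolution, and put them on a common scale, trying well-ordered sulfurs first. An element is at the site if the peak jumps across its edge.

**Action.** Report a mixed site if more than one edge gives a jump. Deposit the site as cobalt if only the cobalt edge does.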